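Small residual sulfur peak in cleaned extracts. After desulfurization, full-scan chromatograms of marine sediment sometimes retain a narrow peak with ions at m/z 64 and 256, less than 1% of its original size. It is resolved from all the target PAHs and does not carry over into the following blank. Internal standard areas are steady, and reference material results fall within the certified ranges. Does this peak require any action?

No. This is a trace of elemental sulfur, and with resolved targets, steady internal standards, a clean blank and acceptable reference results, the cleanup has done its job. Report the data as they stand and note the peak's retention time in the method. Repeat desulfurization only if a future extract shows it broadening into a target or affecting QC.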